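X-ray scattering is meant to reveal how peptides assemble, with a peak at 4.8 Å signalling β-sheets. Some genuine β-sheet fibrils lack that peak, possibly because they pack obliquely, and infrared spectroscopy is needed to recognise them.

Sugar chemists detect terminal galactose by seeing whether an enzyme removes it. In zebrafish eggs, galactose attached to another galactose resists the bovine testis enzyme and goes uncounted, although ordinary controls digest normally.

Each test treats one feature as proof of a whole class, and overlooks members without it.

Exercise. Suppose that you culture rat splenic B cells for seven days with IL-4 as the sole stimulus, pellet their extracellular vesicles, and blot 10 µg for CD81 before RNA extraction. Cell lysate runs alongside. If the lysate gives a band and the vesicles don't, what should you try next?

Solution. CD81 is your single signature, like the scattering peak. The lysate, like the ordinary sugar control, proves only that the reagent works on different material. Discarding the pellet could therefore waste good vesicles.

In mouse splenic cultures, seven days of IL-4 alone gives vesicles with reliably detectable CD9, but not CD81 or CD63. CD81 becomes strong with LPS, and CD63 with LPS plus IL-4, for unknown reasons. CD9 is the choice for mice, but only a candidate for rats. Blot a pilot for all three with rat-reactive antibodies, using 10 µg per non-reducing lane, and adopt a marker that clearly exceeds identically processed cell-free medium.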